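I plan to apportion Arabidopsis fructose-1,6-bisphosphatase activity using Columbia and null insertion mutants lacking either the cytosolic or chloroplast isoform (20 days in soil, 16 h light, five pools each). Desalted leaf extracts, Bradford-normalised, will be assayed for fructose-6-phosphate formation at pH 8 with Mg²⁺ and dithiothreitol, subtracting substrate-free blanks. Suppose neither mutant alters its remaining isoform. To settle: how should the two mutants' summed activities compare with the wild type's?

If this apportionment came out wrong despite clean blanks, I would look first at hydrolysis by other enzymes, because a substrate-free blank cannot see anything that needs substrate. Call the cytosolic activity C, the chloroplast activity P and that background B. Columbia gives C + P + B, while the two mutants sum to C + P + 2B. The background is counted twice, so it would have to be a fifth of wild-type activity to push the sum to 120%.

That much seems unlikely under your conditions. The abundant nonspecific leaf phosphatases are acid enzymes that work poorly at pH 8. Pyrophosphate-dependent phosphofructokinase can make fructose-6-phosphate in reverse, but it needs phosphate and is stimulated by fructose-2,6-bisphosphate, and desalting removes both. Side activity from sedoheptulose bisphosphatase or a minor FBPase-like protein should be small beside the two main leaf enzymes, which your alkaline, reducing, Mg²⁺-containing assay supports. My rough expectation is a background of a few percent up to a tenth of the total.

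The other step the blanks cannot check is the protein denominator. The chloroplast null is likely to be stunted and may contain less soluble protein per gram of leaf. That would distort the sum if its cytosolic enzyme became enriched relative to total protein. However, your supposition that the remaining isoform is unchanged, taken on the per-protein basis you are measuring, excludes this. Smaller plants do not in themselves break additivity.

The two mutants' activities should therefore sum to approximately the wild-type value, with at most a slight excess from shared background. The cytosolic null reports the chloroplast share and the chloroplast null reports the cytosolic share. Quote these as shares of extractable activity under your assay conditions.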